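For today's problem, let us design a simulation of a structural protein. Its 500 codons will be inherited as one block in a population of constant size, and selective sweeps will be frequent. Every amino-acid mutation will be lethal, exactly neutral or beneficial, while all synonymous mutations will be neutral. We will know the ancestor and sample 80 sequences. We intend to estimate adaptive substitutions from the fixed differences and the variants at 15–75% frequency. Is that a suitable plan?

Complete linkage and frequent sweeps should remind you of a hazard. In simulated genes of this length that also receive many weakly harmful mutations, sweeps carry some of those mutations to fixation. The 15–75% window mistakes them for adaptations, and including every unfixed variant at or above 15% reduces the resulting overestimate.

Now look at the mutations we have allowed. None is weakly harmful. A lethal mutation cannot travel with a sweep, because its carrier leaves no offspring. Neutral replacements can travel, but so can synonymous changes, and the calculation already allows for neutral fixation. The troublesome passengers simply do not exist here. Indeed, when weakly harmful mutations are few in such simulations, 15–75% is the less biased of the two windows.

So we carry out the ordinary McDonald–Kreitman calculation. Count the variants whose non-ancestral allele occurs in 12 to 60 of our 80 sequences. Divide the amino-acid count by the synonymous count plus one. Multiply that ratio by the synonymous substitutions, and subtract the product from the amino-acid substitutions. Go ahead with the plan as written.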